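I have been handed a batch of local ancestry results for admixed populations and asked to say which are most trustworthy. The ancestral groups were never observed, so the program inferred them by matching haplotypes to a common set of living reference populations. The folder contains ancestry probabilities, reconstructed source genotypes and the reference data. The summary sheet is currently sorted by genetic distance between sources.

That order may tell me almost nothing about accuracy. Distant sources still blur together if every reference resembles both equally. I need Rst, which captures the contrast the references offer. For each reference, I'll estimate Fst to both sources, square the difference and divide by the mean of the two values. Then I'll average across references and sort again, treating low scorers as possibly overconfident. Its link to expected accuracy is modest and not widely tested, so I'll check doubtful fits using simulated mixtures whose real sources are excluded from the references.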